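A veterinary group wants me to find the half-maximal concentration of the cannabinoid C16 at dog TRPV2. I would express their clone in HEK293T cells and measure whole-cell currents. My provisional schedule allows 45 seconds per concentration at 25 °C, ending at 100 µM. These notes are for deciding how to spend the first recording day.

Rat TRPV2 in HEK293T cells gives much larger C16 currents after heating, yet they keep growing for minutes at 25 °C. If the dog channel shares this behavior, my schedule would underestimate its responses.

I'll first compare unheated cells with cells primed by one agonist-free ramp from 25 to about 60 °C at 5 °C/s, using one cell per coverslip. Priming stays only if it enlarges the response.

In a few cells prepared the chosen way, I'll apply 10 and 100 µM for three minutes each at 25 °C, alongside a vehicle control. Measurable plateaus within 45 seconds mean I keep my schedule. Tiny or climbing currents mean I repeat at 42 °C, adopting that temperature if measurable responses level off on a steady baseline. If they still climb, I'll inspect compound delivery and report fixed-time responses.

My benchmate asks, "Do we actually know why the rat response is so slow?"

The cause is unsettled. Warmth probably speeds it, but that could reflect channel opening or compound delivery. The pilot is useful either way, so it gets the first day.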